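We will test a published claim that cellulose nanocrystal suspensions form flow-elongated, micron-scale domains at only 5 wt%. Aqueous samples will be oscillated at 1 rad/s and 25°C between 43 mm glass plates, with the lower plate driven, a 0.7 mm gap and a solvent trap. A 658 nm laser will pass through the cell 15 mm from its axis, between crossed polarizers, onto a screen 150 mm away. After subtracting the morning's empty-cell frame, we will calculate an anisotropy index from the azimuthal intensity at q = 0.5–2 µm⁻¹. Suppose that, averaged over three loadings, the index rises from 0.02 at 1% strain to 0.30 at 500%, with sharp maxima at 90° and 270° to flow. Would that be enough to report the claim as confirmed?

Maxima perpendicular to flow are what domains elongated along flow would produce, and the q range corresponds to spacings of about 3 to 13 µm, so the direction and scale fit the claim. Individual aligned nanocrystals are a poor alternative: at a typical length of 100 to 200 nm, they scatter almost uniformly over these angles. Drying is limited by the solvent trap, and small bubbles should barely deform at a peak shear rate of only 5 per second. Three loadings also make a chance speck of dust unlikely.

The screen, however, records any light that passes the analyzer. Nanocrystals aligned by shear make the suspension birefringent even if it remains entirely uniform. Unless the alignment stays along a polarizer axis, that changes the polarization of both the direct beam and light scattered by the glass, letting through what was previously extinguished. Flare or scattering from fine marks on the plates could then appear in the measured region. Circular wear or wiping marks would be especially deceptive, because they run along the flow and scatter perpendicular to it.

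The morning's empty-cell frame cannot remove this contribution, since it was recorded with no birefringent sample and with that light largely blocked. The leakage would grow with strain as alignment increased, and would recur in every loading using the same optics. Thus the rising index, its reproducibility and the sharp maxima could all occur without micron-scale domains. This is an unexcluded risk, and the domains may still be real.

It is therefore quite clear that the result alone would not confirm the claim. Confirmation should wait for a blank using the same plates, filled with water and oscillated identically, with a clean, uniform retarder between the polarizers matched to the sheared sample's axis and transmitted intensity. The claim should be reported as supported only if the perpendicular maxima clearly exceed those in that blank.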